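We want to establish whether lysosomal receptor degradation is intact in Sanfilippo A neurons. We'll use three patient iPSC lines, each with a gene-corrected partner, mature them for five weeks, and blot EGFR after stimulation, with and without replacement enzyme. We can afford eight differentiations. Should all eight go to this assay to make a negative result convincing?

Genetic background would be the usual concern, but your corrected partners cover that. My concern is that every replicate watches the same cargo. Where traffic follows several routes, repetition sharpens the estimate for one while leaving the rest unseen.

Eight normal EGFR curves could thus make you confident in a false all-clear. In the related disease mucopolysaccharidosis VII, limited evidence shows that neurons can degrade EGFR yet retain another receptor, CAR, probably because it enters through lipid rafts. That defect responds to enzyme and is absent from progenitors. In Sanfilippo A it is only a suspicion.

Budget for two entry routes before adding replicates. Use one differentiation to establish CAR loss in corrected neurons, starting with recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, and harvesting after 0, 0.5 and 2 hours in ligand-free medium at 37°C. Split each remaining differentiation between EGFR and CAR, including the enzyme-treated wells, and report any negative result under the name of the receptor tested.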